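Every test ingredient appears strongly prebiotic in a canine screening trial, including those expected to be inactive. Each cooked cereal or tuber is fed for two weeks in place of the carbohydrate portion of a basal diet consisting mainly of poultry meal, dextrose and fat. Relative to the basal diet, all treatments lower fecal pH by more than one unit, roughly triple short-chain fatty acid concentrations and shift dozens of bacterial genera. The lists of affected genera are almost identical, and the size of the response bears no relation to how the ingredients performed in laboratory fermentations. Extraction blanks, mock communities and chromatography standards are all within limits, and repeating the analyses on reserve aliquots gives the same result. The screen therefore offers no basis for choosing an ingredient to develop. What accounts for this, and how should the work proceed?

The basal diet is almost certainly the odd one out, and it may be making the dogs ill. A heavy dextrose load can cause diarrhea, probably by drawing water into the intestine, with high fecal pH, low short-chain fatty acids and a disturbed microbiota. Dextrose also leaves the colon mostly undigested protein to ferment. Any cooked cereal or tuber removes the sugar load and restores some starch and fiber. Every comparison therefore measures the same return to an ordinary colon, which explains the matching genus lists.

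Dextrose doesn't have this effect in every setting, so first check stool scores, fecal dry matter, intake and weight change by diet. If they show diarrhea, stop feeding the basal diet, involve the veterinarian and report it as the likely source of the differences. Expressing results on a dry matter basis corrects dilution but cannot rescue a sick control. If stools were normal, lack of fermentable carbohydrate is the better explanation. Also compare absolute values with pretrial samples or dogs on ordinary kibble. If the treatments look normal and the basal diet looks extreme, the control is responsible.

The existing data may still be useful. Drop the basal group and compare the tolerated diets directly, using the most digestible, lowest-fiber ingredient, such as white rice, as a provisional reference. The remaining differences may be small. Measure resistant starch and total dietary fiber in the diets as fed, because cooking removes much resistant starch and may have made the ingredients alike. Check also that the laboratory fermentations used cooked, enzymatically predigested material, since otherwise they ranked starch that never reaches the colon.

Then rebuild the control around well-cooked rice or gelatinized maize starch, with a modest, fixed fiber content. Before another full screen, pilot it against the same diet with about 1 to 2% inulin or fructooligosaccharide, confirming normal stools and a detectable response. Test the shortlisted ingredients alongside both controls in a Latin square with periods of two to three weeks, matching protein, fat and processing and choosing the primary endpoint beforehand. If the positive control works but the candidates still resemble rice, try higher inclusions, gentler cooking or concentrated fiber fractions. None should be called prebiotic on the present comparison.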